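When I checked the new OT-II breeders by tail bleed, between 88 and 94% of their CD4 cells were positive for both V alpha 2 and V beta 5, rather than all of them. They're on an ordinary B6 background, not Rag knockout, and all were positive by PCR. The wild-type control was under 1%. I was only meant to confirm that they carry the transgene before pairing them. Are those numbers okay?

Yes, those numbers are what you'd expect from OT-II mice on a Rag-sufficient background, and you can pair them. With a positive PCR, 88 to 94% double-positive CD4 cells and a wild-type control under 1%, you have confirmed both that they carry the transgene and that they express it.

You don't see 100% because these mice can still rearrange their own T cell receptor genes, particularly the alpha chain. Some cells therefore use an endogenous chain alongside or instead of the transgenic one, and fall outside your gate. The spread between your animals is ordinary too, so there's no reason to favour the 94% mice over the 88% ones or to bleed them again.

Neither this stain nor a standard endpoint PCR reliably distinguishes hemizygous from homozygous animals, so check the supplier's or colony's records if you want to predict the litters. A hemizygous mouse paired with a wild type gives about half transgenic pups, two hemizygotes give about three quarters, and a homozygous parent passes the transgene to all of them. Unless you know that a parent is homozygous, plan on typing the offspring.

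For the colony record, note each animal's ID, PCR result and percentage, and save the plots with the wild-type control as a reference for future litters. The same CD4, V alpha 2 and V beta 5 stain works well for that screening, since carriers and non-carriers are so far apart. Keep scoring the two chains together, because ordinary B6 mice have appreciable numbers of cells expressing either one alone.

The remaining cells only become relevant when someone uses the offspring for experiments. For routine transfers, they can purify naive CD4 cells and adjust the dose for the double-positive fraction. A Rag-deficient background is worth having if they need strictly one specificity, but nothing about your result calls for it, and your check is done.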